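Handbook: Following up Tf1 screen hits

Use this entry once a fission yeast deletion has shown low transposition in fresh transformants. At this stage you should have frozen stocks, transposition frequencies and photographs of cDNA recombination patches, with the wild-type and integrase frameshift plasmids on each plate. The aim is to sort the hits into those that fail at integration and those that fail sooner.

The choice of baseline matters most. Integrase promotes recombination independently of catalysis, and a host defective only in integration retains that benefit. Judging it against the frameshift, which lacks the protein, lets earlier defects pass.

1. **Prepare several integrase active-site mutants.** Check that each abolishes integration and preserves protein levels, since an unstable integrase would repeat the frameshift's fault.

2. **Assay everything together with one reporter.** Include these mutants, wild type, the frameshift and the hits. Count recombinants per viable cell from replicate liquid cultures, because patches can hide two- to fourfold losses.

3. **Calculate the baseline.** B is the catalytic mutants' mean frequency divided by the wild-type frequency. Expect about two-thirds, against somewhat under half for the frameshift. Few alleles support that expectation, so always measure it.

4. **Place a cutoff just under B.** For B = 0.67, you might choose 0.60. This is a judgment that should reflect variation among alleles and replicates.

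5. **Score each hit.** Compare its fraction of wild type, R, with the cutoff, and record R/B. A hit level with the frameshift lacks about a third of the expected signal. For failing hits, suspect expression, reverse transcription, import or recombination. Integration may also be affected, particularly if transposition falls much further.

6. **Quantify Gag and integrase in all candidates.** Set aside any with a twofold or greater reduction. Passing the cutoff does not guarantee normal protein.

7. **Introduce the frameshift element into the remaining hosts.** If integrase protein explains their extra recombination, the signal should drop to that of the frameshift in a wild-type host.

8. **Measure mature cDNA by DNA blot.** This checks production, although it cannot establish nuclear delivery.

Record survivors as late-step candidates. These tests do not prove a direct role in integration, and R/B is only approximate because recombination may not track nuclear cDNA proportionally.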